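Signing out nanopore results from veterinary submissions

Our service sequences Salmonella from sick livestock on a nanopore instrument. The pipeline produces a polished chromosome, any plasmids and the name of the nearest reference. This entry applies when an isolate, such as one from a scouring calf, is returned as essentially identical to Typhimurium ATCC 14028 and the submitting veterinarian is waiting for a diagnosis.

1. Issue a provisional positive with the source unresolved. This lineage lives in livestock as well as control stocks, and even perfect reads cannot separate them by core distance.

2. Establish which controls each handling laboratory used, and when. Carryover is more credible after simultaneous manual work and unlikely where the strain is absent.

3. Align the complete assembly with the reference and its relatives, omitting control DNA and contaminants. Engineered inserts indicate laboratory origin, whereas added natural plasmids or prophages favour field exposure. Most isolates have neither, so absence is uninformative.

4. Confirm the provenance of neighbouring genomes. Independent recovery by laboratories without the strain supports circulation.

5. Ask about feed, water, animal movements and handlers' laboratory contacts, because true infection could come by either a field or a laboratory route.

6. Request fresh faeces for independent culture, or reculture the submission. Another flow cell cannot reveal contamination that preceded isolation.

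7. Withdraw the diagnosis or link farms only on independent evidence, since identical cores occur in unrelated places.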